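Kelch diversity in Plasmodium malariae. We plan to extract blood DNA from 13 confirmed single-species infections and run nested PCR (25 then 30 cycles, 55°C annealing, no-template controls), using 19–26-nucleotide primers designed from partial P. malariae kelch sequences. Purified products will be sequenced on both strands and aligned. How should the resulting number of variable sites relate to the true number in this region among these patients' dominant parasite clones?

The count comes from comparing 13 sequences with one another, so the errors that matter are those that differ between samples or hide a real difference. A shared difference from the reference adds no variable site among these patients.

One concern is amplification of another species' kelch gene or of human DNA, which no-template controls would not reveal. However, the infections are confirmed as single-species, and an unrelated human product would have to satisfy two successive primer pairs. Even a trace of another Plasmodium would have to compete with abundant, correctly matched template, and its sequence would stand out through many differences, unlike the few expected within a species. Misassignment is therefore unlikely.

Polymerase errors do not cancel, since each tube acquires its own, and sequencing both strands cannot remove them. Direct sequencing, however, reads the consensus of the product pool. An error must arise in the first cycles from only a handful of templates to rival the true base. Although P. malariae parasitaemia is often low, a typical extract should supply roughly tens to thousands of copies, leaving individual errors well below the level that changes a base call.

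Primers designed from partial sequences could also miss divergent alleles. This would require a disruptive mismatch, usually near a primer's 3′ end, which is uncommon in so conserved a gene. In a single-clone infection it would appear as a failed amplification, rather than a plausible wrong sequence.

The observed number of variable sites should therefore equal, or very closely approach, the true number among the dominant clones, within the region read clearly on both strands after primer trimming. That number may well be small or zero. Minor clones can go undetected, but they lie outside the quantity being estimated.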